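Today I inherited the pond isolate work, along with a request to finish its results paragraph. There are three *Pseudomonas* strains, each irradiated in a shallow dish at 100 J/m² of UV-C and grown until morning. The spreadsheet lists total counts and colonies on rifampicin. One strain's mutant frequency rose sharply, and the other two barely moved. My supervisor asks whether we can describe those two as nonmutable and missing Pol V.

What would I need to believe those negatives? I'd need to know that plenty of cells lived through the exposure, and morning counts can't tell me, because survivors refill the culture. The dose may have wiped out the cells that would have become mutants. The responding strain could simply be tougher, and more replicates would only repeat the problem. Nor would poor survival imply missing Pol V, since strains with several rulAB operons can still be sensitive.

So I need less UV. I'll split independent mid-exponential cultures over 0, 2, 5, 10, 20 and 100 J/m², holding medium, density and depth steady, with controls that have and lack Pol V. Survival plates come first, then a night in the dark, then resistant and viable counts. For each dose I'll take the median resistant fraction over the untreated median and run a rank-based test, corrected for the multiple doses.

There's little evidence on where the response peaks. If mine is strongest at 2 J/m², or killing is still severe there, I'll drop further. For now I'll tell my supervisor that we have one positive, two inconclusive results and no basis for a polymerase claim.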